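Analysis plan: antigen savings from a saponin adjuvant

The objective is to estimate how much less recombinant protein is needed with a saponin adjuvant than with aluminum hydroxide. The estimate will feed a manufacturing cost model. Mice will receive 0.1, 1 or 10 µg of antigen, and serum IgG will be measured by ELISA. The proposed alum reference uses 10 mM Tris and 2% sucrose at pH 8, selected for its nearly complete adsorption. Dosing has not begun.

The reference will be revised before any savings are estimated. Its ionic strength is about 5 mM, at which alum may be weak despite complete binding. Any extra antigen it needed would be wrongly credited to the saponin. The error could be around tenfold, although that size is poorly established and may not carry over to this protein or endpoint.

1. We will prepare alum in 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, as final concentrations, and verify adsorption, solubility and epitope integrity.
2. Both alum versions will be given at all three antigen doses, with equal aluminum and identical handling, alongside saponin and unadjuvanted groups.
3. The alum version with the stronger antibody response across doses will become the reference, even if it binds less protein. If resources permit only one, we will use the version with NaCl.
4. After each immunization, we will fit log titer against log dose. The savings factor will be the reference dose divided by the saponin group's dose at a common titer within both observed ranges. Only this ratio, with its confidence interval, will enter the cost model.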